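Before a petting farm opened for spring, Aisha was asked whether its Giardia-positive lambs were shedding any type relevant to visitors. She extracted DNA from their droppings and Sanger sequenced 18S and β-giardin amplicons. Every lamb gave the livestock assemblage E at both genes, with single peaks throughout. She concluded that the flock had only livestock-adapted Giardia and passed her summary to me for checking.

Aisha has shown that E is present, but the word "only" goes beyond her data. Lambs can harbour several assemblages together, and a PCR that prefers one can produce single peaks from a mixture. Both of her assays can miss B, so their agreement may reflect a shared weakness.

She should mark each lamb's zoonotic status as undetermined and test every extract at glutamate dehydrogenase, perhaps adding PCRs specific for A and B. Any reliable A or B counts, even against two E results. She can write "none detected" only where assays able to uncover both in a mixture have worked. Failed reactions leave the question open.

Primer preferences seen in cats and dogs may not carry over to sheep. She can check hers by mixing small proportions of known A or B DNA into E DNA and seeing which assays recover them. The farm should receive a minimum number of carriers and the number unresolved, with a note that carriage alone does not show that visitors are being infected.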